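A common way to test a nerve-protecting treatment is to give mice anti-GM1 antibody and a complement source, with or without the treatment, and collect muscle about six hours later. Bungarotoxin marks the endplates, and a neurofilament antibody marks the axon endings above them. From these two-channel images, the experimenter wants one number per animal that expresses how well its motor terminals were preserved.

Each terminal ends up continuously branched (N), broken into pieces (F) or unstained (A). Pieces can stay in place and still bind antibody, so counting positive endplates estimates (N + F) / (N + F + A). Intensity likewise includes their signal. Yet only N represents preservation, so the count is too high by the fragmented fraction, and a treatment that prevents fragmentation can appear useless.

The remedy is to remove F from the numerator. Classify terminals by shape, blind to treatment, and make 100 × N / (N + F + A) each animal's primary outcome.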